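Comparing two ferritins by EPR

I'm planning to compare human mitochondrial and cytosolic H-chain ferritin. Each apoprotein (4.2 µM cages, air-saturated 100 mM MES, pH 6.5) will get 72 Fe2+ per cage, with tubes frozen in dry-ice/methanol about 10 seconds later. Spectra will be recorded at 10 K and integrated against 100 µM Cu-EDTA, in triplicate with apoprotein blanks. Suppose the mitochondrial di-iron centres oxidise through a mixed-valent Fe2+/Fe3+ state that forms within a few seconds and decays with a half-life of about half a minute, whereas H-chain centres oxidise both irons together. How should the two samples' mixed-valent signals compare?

If this comparison misled you despite clean blanks and a good copper standard, the first suspect would be timing, since neither control shows whether the intermediate survived until freezing. With formation in a few seconds and a 30-second half-life, however, roughly 80% remains at 10 seconds. Even if the tube takes another 5–10 seconds to freeze, roughly 60–70% remains. Losing the signal would need a half-life of just a few seconds, so your timing is well placed.

The next unseen step is the reaction running short of oxygen. You have about 300 µM iron and 100 µM ferroxidase centres, against roughly 250 µM dissolved O2. Oxidising all the iron requires about 75–150 µM O2, depending on whether it ends as water or peroxide, so there is enough. The iron beyond the 48 needed to fill the centres could give some transient mixed-valent species in H-chain ferritin, but with paired oxidation this should be minor.

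Finally, the integration could be off. An antiferromagnetically coupled Fe2+/Fe3+ pair has an S = 1/2 ground state that is normally observable at 10 K, but Cu-EDTA saturates readily at that temperature, which would inflate your calculated concentrations. Check the power dependence of both standard and sample. An error in the standard would scale both proteins equally and would not erase their difference.

You should see a clear mixed-valent signal from mitochondrial ferritin, with g values below 2, roughly in the 1.95–1.75 region, and little or none from H-chain ferritin, whose diferrous and coupled diferric centres are essentially silent under these conditions. If most mitochondrial centres follow this route, expect tens of micromolar spins, with a ceiling near 100 µM. Keep any g = 4.3 ferric signal and sharp g = 2 radical out of the integral.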